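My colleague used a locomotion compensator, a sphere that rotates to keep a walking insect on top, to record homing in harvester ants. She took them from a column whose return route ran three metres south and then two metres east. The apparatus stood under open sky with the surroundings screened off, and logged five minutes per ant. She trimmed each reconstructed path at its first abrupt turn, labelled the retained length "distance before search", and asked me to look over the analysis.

Paths of ants taken from a bent route can contain successive directed runs, one for each leg, even when trail odour and known landmarks are missing. The trimmed portions may therefore hold an eastward run that is still part of homing.

I recommend restoring the logs and marking every change of course above 60° that persists for 20 cm or more. Take each piece's direction from its own origin. Then apply the Rayleigh statistic, Z = nr², to first, second and third pieces separately, with n the number of ants and r the mean resultant length.

Clustered second pieces whose 95% confidence interval covers east would support retracing. Northward ones would suggest backtracking. Use a paired circular test to check whether ants instead aimed from their turning points at the virtual nest. Scattered directions, in an adequate sample, would support her original label.

She should not demand three metres of southward walking, because a switch can come around halfway. The behaviour has been little studied, so a few ground releases would help check that the sphere does not alter it.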